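Small RNA sequencing is meant to tell a surveyor which viruses infect a batch of plants. I've been reading that it can miss them even when most plants are infected, possibly because the host must first cut viral RNA into pieces and sometimes does little cutting. What I take from this is that a detector relying on a second process inherits that process's failures.

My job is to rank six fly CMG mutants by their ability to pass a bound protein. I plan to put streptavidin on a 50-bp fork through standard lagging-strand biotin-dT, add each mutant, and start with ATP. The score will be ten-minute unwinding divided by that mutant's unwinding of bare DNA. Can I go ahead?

My detector relies on a second process too. Bypass is my infection, and loading is my host's cutting. A pre-bound roadblock can halve wild-type unwinding here, probably by getting in the way of loading. Dividing by bare DNA won't correct that, and a mutant that is especially sensitive during loading could be ranked as poor at bypass.

The surveyor needs a different test, whereas I can rearrange mine. I'll load each mutant on bare fork with 0.1 mM ATPγS for two hours at 37°C, add the roadblock, and finish with 2.5 mM ATP and free biotin. I'll also use traptavidin, since streptavidin's spontaneous loss from duplex biotin-dT could flatter a mutant, and run a helicase-free biotin challenge to confirm that the duplex keeps it.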